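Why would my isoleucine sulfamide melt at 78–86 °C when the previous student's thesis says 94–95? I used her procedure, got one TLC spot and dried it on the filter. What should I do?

It is most likely still wet with solvent or water. A low, broad range is typical of that, drying on the filter often isn't enough, and TLC won't show it. I would work through it in this order.

1. Dry it properly. Crush the solid and leave it under high vacuum overnight, at room temperature or no more than 40 °C, until the weight is constant. Measure the melting point again on a finely powdered, tightly packed 2 to 3 mm sample, heating at 1 °C per minute from about 70 °C.

2. Run a proton NMR, which is the quickest way to separate the possibilities. Look for solvent, starting material and triethylammonium salt if you used that base. Salts sit on the TLC baseline and are easily missed. To remove them, dissolve the product in ethyl acetate, wash with dilute acid, water and brine, then dry and evaporate.

3. Look for a second set of alpha proton or methyl signals. Isoleucine can epimerise to the allo isomer, which often runs with the product on TLC. If it is there, check your starting material, and reduce the heating time and excess base next time. If her procedure heats a sulfamoyl oxazolidinone with base, the isomer may form even when you follow it exactly, and a brief, cold coupling of the sulfamoyl chloride is worth trying.

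4. If the range stays broad, recrystallise from the solvent she used, or try ethyl acetate and heptane if she gives none. Dissolve it below about 60 °C and cool slowly so that it doesn't oil out. Keep a few crystals for seeding, and save the mother liquor.

5. If it is clean and dry but melts sharply at a different temperature, check the apparatus with a standard such as benzil, which melts at about 95 °C. If that reads correctly, you may have another crystal form. Should any of her sample survive, run it alongside yours and use it as a seed.

A range of 1 to 2 °C close to hers is good agreement. If the NMR, mass and rotation match, report your own value with the crystallisation solvent and carry on.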